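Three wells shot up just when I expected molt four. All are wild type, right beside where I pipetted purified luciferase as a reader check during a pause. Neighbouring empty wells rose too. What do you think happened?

The purified luciferase is almost certainly responsible, most likely because its light leaked into neighbouring wells. An enzyme reaction can be orders of magnitude brighter than one worm, so even slight crosstalk swamps the signal. The empty wells are the giveaway, since nothing a worm does explains their rise, and a molt should produce a dip anyway.

There are two ways it could have happened:

1. Optical crosstalk is the likelier. The extra signal would appear at the first read after the pause, weaken with distance, and decay in step with the luciferase well. If the empty wells were dry, this is nearly certain, because stray enzyme alone cannot glow.
2. A splash or tip carryover is possible if the affected wells contained luciferin, with ATP from the check mix or bacteria. This would be patchier, and each well would follow its own time course.

Plot the affected wells against the luciferase well first, since a constant proportion in the empty wells points to crosstalk. If the plate is still glowing, remove the enzyme reaction, rinse that well and reread. Crosstalk should largely vanish, while contaminated wells stay bright. You can also move a little liquid from a suspect well to a fresh plate and see whether the light travels with it.

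For this run, treat molt four as missing in those three animals and note why. Their earlier molts are still usable. Subtracting a scaled copy of the luciferase trace may reveal the dips, but I wouldn't report timings from it. Check the next ring of wells for smaller rises, and look at the animals to confirm that they reached adulthood. Distant wells should be fine, provided the pause was short and you use the real timestamps.

Next time, do the reader check on a separate plate before or after the run, with the enzyme diluted to roughly worm brightness. The reader itself is unlikely to need attention.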